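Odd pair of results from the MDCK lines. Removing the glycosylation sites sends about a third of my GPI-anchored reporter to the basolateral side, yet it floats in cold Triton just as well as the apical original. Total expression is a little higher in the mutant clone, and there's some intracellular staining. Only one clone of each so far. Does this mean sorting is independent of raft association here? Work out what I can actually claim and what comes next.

Not necessarily. You can claim that, in this clone, cold detergent resistance is insufficient for fully apical localisation. Raft association could still be necessary, as basolateral GPI-anchored proteins can also float. It could also be weaker in the mutant, which cold extraction can hide.

My best bet is that the glycans support the clustering needed for apical sorting, but first exclude a clonal or overexpression effect. Compare three expression-matched clones per construct, or pools, on filters, checking electrical resistance and an endogenous polarity marker.

Measure polarity by domain-selective biotinylation, ideally with a pulse-chase to distinguish delivery from retention. Blot the biotinylated reporter across your gradients too, to see whether the basolateral pool itself floats. Costain with calnexin, since the intracellular signal may be misfolded protein in the ER.

If missorting persists, compare oligomerisation by velocity gradient or blue native PAGE, and test raft dependence by mild cholesterol depletion with junctions intact. To check for weaker association, pilot extraction temperatures around 20°C and compare both constructs where the original just begins to dissolve.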